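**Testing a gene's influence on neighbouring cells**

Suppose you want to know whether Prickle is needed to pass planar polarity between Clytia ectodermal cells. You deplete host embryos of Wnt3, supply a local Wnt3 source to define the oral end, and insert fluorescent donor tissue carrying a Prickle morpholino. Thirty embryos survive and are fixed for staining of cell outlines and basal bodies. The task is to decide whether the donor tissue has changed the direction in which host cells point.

Polarity around a graft reflects how the tissue healed as well as what it expresses. An incompletely integrated graft can act as an aboral pole without any knockdown, and host cells relay that orientation over long distances. Strain or altered adhesion is the probable cause. Pooling all survivors can therefore credit Prickle with an effect of surgery.

1. Prepare control grafts differing only in the knockdown. The artefact is intermittent, so a few clean controls cannot exclude it.
2. Image cortical actin in uncompressed embryos, deeply enough for side views. Projections hide protrusions.
3. Score integration before viewing basal bodies. This is the decisive step. Flag any graft that protrudes, forms a rosette, or has a smooth border encircled by elongated host and donor cells. Calibrate height and elongation against ungrafted ectoderm.
4. Infer gene function only from flush, unflagged grafts. Analyse the others separately and report their frequency per treatment, since knockdown may hinder healing.
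5. Measure each graft's distance from the Wnt3 source. Proximity can mask reversal, making nearby negatives uninformative.
6. Calculate each cell's angle as atan2(Δy, Δx), from apical centroid to basal body. This normally points orally. Count offsets below 1 µm separately as unpolarised.
7. Compare circular means and spreads inside the graft and on its oral, lateral and aboral sides, with embryos as replicates.

Around an artefactual pole, cells turn their aboral sides towards the graft from every direction, and polarity continues smoothly across the border. Around Strabismus or Flamingo knockdowns, oral and lateral neighbours remain normal, while polarity detours around the patch and reverses aborally. Both give reversal behind the graft, so read the flanks, border and shape together.

These descriptions rest on few embryos, and Prickle may differ. Inject morpholino and tracer into one blastomere at about the 16-cell stage to check that any effect persists in flat, unoperated tissue.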